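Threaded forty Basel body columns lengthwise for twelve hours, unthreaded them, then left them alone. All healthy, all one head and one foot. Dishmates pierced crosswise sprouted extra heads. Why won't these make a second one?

Most likely it's because you left the regenerating oral end on. That end probably regains its ability to inhibit other heads first, so the aboral wound makes only a foot, even after being held open. Cut off the oral half immediately after unthreading. This removes the inhibition and gives the aboral wound a twelve hour lead over the fresh oral cut. Thread all the columns the same way round and mark the line so you know which half to remove.

There is also the possibility that the aboral end simply sealed around the line with little continuing injury. The crosswise dishmates show that the animals are competent, and none out of forty makes bad luck unlikely.

To separate these, run about twenty each of lengthwise threading with the second cut, lengthwise without it, and crosswise. Keep the initial cuts, line and twelve hours the same, check at two and twelve hours whether the ends have sealed, and score on days four and six. Expect only some of the recut animals to respond, with tentacles or a full head beside the new foot. If the ends seal early, try thicker line.

If you just need extra heads, pierce crosswise at mid-body straight after removing head and foot. If recutting fails to give a head at each end, try a day in about 5 µM alsterpaullone, expecting scattered tentacles too, or more reliably graft a hypostome onto the aboral cut.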